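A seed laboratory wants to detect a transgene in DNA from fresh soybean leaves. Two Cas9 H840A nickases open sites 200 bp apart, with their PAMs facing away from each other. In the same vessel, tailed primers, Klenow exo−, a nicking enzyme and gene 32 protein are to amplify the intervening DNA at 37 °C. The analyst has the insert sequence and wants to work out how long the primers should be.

Bound Cas9 appears to halt an approaching polymerase, so initial copies stop at the far protospacer's inner edge.

Let the returning primer contain F flap-matching bases, about 16, followed by H overhang bases. Ordinary design counts F + H. The initial copy lacks the partners of F, leaving only H. Exponential growth requires this pairing, which gene 32 protein weakens.

Therefore, increase H until the nearest-neighbor Tm(H) exceeds 50 °C for each primer, roughly 15–25 bases. That threshold comes from experience, so vary H experimentally when enzymes or temperature differ.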